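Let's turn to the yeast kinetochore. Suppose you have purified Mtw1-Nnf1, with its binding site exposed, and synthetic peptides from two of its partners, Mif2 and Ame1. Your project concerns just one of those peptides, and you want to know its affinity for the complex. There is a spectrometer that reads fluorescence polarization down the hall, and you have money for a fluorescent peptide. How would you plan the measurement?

Most of you would put the dye on the peptide you care about. If that gives a soluble, tight-binding tracer, keep it. But people who make these reagents find that labeling can turn a soluble peptide insoluble, and a weak binder stays mostly free unless you add much more protein. You could then give up on a perfectly measurable interaction.

Remember that the dye can go on the other peptide. When two peptides use overlapping sites, the unlabeled one displaces the labeled one, which tumbles faster, and polarization falls. For Mif2 and Ame1 on Mtw1-Nnf1, this works in a spectrometer.

If you already own an untried labeled version of your peptide, dilute it in assay buffer and compare fluorescence before and after centrifugation. Titrate the supernatant with protein known to bind the plain peptide, then compete with that peptide, including tracer-only and nonbinding controls. A dissolved tracer with a saturable, displaceable signal is usable. Otherwise, switch.

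First, choose a partner for the same site, preferably tighter, that remains soluble with a dye. Shared key residues, and target mutations that disrupt both interactions, are your clues.

Second, titrate 0 to 4 µM protein into 0.1 µM tracer and fit the Kd.

Third, mix 0.1 µM tracer with enough protein for half-maximal binding. For a Kd near 0.4 µM, use 0.4 µM. Add 0 to 40 µM of your unlabeled peptide, a range that suits a low-micromolar competitor.

Fourth, insist on a sigmoidal fall with your peptide and none with a nonbinder, then fit a competition model. Call the affinity approximate, since calorimetry can indicate several-fold weaker binding.

Would another dye or linker do as well? That comparison hasn't been made. So when your own peptide makes a poor tracer, label its competitor and keep yours as the positive control.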